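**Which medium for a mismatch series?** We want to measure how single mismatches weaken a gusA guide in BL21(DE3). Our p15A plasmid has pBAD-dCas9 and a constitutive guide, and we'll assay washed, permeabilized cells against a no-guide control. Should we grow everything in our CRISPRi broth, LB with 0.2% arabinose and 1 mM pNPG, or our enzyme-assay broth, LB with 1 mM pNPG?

**Best answer:** Many would worry about silencing the downstream transporter too, but permeabilizing takes substrate uptake out of the reading.

Look instead at whether either broth does the guide's job for it. A baseline that is already repressed makes true repressors look feeble. Splicing researchers meet this when a supposedly neutral insert suppresses a splice site, so active sequences score as doing nothing.

Your first broth creates such a baseline, since 0.2% arabinose leaves GusA low, probably through catabolite repression. Perfect and weakened guides would read much alike, and you might conclude that mismatches hardly matter.

Use the second broth. Even without arabinose, this arrangement can make enough dCas9 for about 100-fold knockdown. After three hours at 37°C, confirm that pNPG lifts the control around 100-fold and that the perfect guide largely cancels the rise. If even that guide is weak, titrate arabinose from very low doses, rejecting any that reduce control activity.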